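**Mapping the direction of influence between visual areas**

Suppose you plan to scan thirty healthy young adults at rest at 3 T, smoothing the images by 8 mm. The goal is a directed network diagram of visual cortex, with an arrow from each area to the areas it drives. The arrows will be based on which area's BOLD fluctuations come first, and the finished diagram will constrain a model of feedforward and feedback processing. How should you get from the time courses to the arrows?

The usual approach is to regress out the global signal and draw arrows from early areas to late ones, but this can turn vascular differences into apparent neural influence. BOLD follows neural activity through a vascular response that takes seconds and varies by region. In healthy adults, stimulating the whole visual cortex at once produces a lag pattern similar to the resting one, with no traveling trigger. Lags within networks also modestly track global-signal lags, so the regression cannot be counted on to remove them.

Results differ between labs, so measure the resemblance in your own participants.

1. Detrend the resting data, filter to 0.01–0.1 Hz and upsample to 0.18 s.
2. Cross-correlate each voxel with the gray matter mean over ±5.8 s. Record the lag at the peak, using r > 0.3 as a starting threshold.
3. Show the same people a wide-field checkerboard reversing at 6 Hz, for ten cycles of 6 s on and 24 s off. This is the essential addition, because it reveals the lags that appear when areas are driven together.
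4. Map task lags against the mean of the activated region, defined at familywise p < 0.001 with clusters over 10 voxels.
5. Within that region, center both maps, correlate them and compare the sizes of their lags.

Similar maps correlate at roughly 0.6, with weaker agreement at region edges. A match in both pattern and size makes response timing a plausible main explanation. A different pattern or much larger resting lags gives reason to consider blood transport or neural timing, without choosing between them.

Where the maps match, the first correction to try is shifting each voxel's time course to offset its lag in the global map from step 2. This is untested and could introduce arrival delays that neural signals lack, so leave mismatched regions unshifted.

Expect substantial resemblance. Where both pattern and size agree, give the model undirected connections, and report any arrows from shifted data separately as exploratory.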